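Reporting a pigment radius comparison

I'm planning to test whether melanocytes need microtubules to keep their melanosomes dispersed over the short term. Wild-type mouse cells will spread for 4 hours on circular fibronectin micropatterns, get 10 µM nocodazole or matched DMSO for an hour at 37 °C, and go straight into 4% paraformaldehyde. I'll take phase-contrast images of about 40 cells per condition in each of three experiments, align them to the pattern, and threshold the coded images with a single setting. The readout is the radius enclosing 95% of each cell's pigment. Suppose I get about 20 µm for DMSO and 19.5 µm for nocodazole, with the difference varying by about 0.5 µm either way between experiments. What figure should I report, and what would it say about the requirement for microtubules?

We have a difference of 0.5 µm in 20, so let's ask whether anything in the procedure could be hiding a much larger one.

First, could microtubules survive the nocodazole? A few stable ones may, but 10 µM for an hour at 37 °C normally removes most of the network in cultured mammalian cells. To conceal a requirement, those remnants would have to maintain almost normal dispersion around the whole disc. That is unlikely, and myosin Va on actin already explains why pigment would stay out. Going straight into fixative leaves no washout period for regrowth. A tubulin stain would document the depletion, but we have no particular reason to expect failure.

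Next, what else does nocodazole do? It raises Rho-dependent contractility, which could pull the edge in slightly. The fibronectin anchors the outline, though, and retraction would shrink the radius, so it could contribute to our small decrease but hardly hide a large one. The pattern limits outward spread while leaving plenty of room for the inward collapse we are testing.

Finally, could handling or imaging flatten the difference? DMSO is matched and, at the usual 0.1% or so, should do little. Paraformaldehyde neither extracts melanin nor plausibly moves it several micrometres outward. Phase contrast picks up some edges and other organelles, but dense melanosomes should dominate the thresholded signal in well-pigmented cells.

We should therefore report a decrease of about 0.5 µm, or 2.5%, varying by about 2.5 percentage points between three experiments. If that spread is a standard deviation, the 95% confidence interval runs roughly from a 9% decrease to a 4% increase. That means little or no change, and it supports the conclusion that these cells do not need an intact microtubule network to keep melanosomes dispersed for an hour. Initial dispersal and longer-term maintenance are separate questions.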